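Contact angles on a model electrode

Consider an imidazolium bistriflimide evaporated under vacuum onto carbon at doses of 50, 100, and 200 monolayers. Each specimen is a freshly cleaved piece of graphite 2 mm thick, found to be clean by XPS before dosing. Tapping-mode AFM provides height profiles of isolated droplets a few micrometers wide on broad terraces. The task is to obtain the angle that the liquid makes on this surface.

A hasty analysis that rejected the higher doses for fear of coating damage would throw away usable data. That concern belongs to thin evaporated carbon on a different material, such as indium tin oxide. An ionic liquid can lift or displace such a film, leaving droplets on the support even though coverage was complete beforehand. These specimens are graphite throughout their thickness. There is no foreign support to uncover, so the ordinary analysis applies at all three doses.

Level each image on the surrounding terrace and choose droplets clear of step edges, which can pin the contact line. Confirm that gentler tapping leaves the profile unchanged. Fit a spherical cap to obtain the height H and base radius a, then calculate θ = 2 arctan(H/a). Repeat over several areas and report the mean and spread for each dose, noting any dependence on droplet size.

The result describes the liquid on graphite, including any molecular wetting layer that it forms there. No search for a dose at which a coating fails is needed.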